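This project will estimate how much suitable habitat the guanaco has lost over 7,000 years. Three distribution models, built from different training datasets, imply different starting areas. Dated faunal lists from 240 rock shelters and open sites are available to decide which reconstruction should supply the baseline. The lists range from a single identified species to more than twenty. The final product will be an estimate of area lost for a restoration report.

We will select the baseline by its ranking across richness cutoffs. Testing only rich sites need not sharpen discrimination, because they may concentrate in predicted habitat even where guanaco is missing. Specificity, the true skill statistic (TSS) and AUC can then decline as sensitivity and precision increase.

Because support for this expectation is limited, we will compare the predicted-suitable shares of poor and rich sites, treating presences and absences separately. Thresholds will come from modern data. Test fossils will be independent of training ranges and will enter every slice their dates overlap.

Starting with all sites, we will increase the minimum by one species up to ten, ending sooner if either class becomes sparse. Each round will report counts and prevalence. Within rounds, models will be ranked on sensitivity, F2 and Sørensen. Modern fit, fossil TSS and AUC, and an all-present prediction will screen for overprediction, which could distort habitat loss.

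A consistent leader that passes this screen will supply the estimate. Otherwise, we will report the range across competing models.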